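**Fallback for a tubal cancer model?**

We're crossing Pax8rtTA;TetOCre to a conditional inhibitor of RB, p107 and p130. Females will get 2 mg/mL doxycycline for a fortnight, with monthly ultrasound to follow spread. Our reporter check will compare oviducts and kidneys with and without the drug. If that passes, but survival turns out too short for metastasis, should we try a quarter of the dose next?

**Best answer**

Reducing the dose assumes that no drug means no activity, and you'll have tested that in just two organs. Systems described as inactive often retain a little function, which a responsive setting can turn into a large effect. An overexpressed adrenaline receptor with a supposedly uncoupling mutation still gives a substantial calcium signal, probably because the cell amplifies the output of a few receptors.

Your amplifier is cell division. Recombination is permanent, so wherever RB inhibition drives growth, stray events found expanding clones. You could spend another cohort correcting "excessive induction" that never depended on the drug.

With this driver, the known trouble spot is thymic epithelium, which recombines without doxycycline even when the oviduct is clean. With all three RB proteins inhibited, expect enlarged thymi to impair breathing fatally within about two months. A lower dose can't fix that.

Sample wherever your allele could cause disease, in addition to Pax8 organs. Section thymus from about six never-treated and six treated reporters, and count labelled cells among EpCAM-positive cells. If it's labelled, pilot the real genotype with and without drug, checking breathing and thymus weight. If overgrowth occurs, validate an Ovgp1-based Cre for your metastasis work.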